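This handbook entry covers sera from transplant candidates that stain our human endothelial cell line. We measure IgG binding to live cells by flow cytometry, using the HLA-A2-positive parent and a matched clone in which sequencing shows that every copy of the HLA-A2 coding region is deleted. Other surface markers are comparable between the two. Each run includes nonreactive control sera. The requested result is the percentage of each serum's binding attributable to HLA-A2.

1. **Read the comparison line's record.** Subtraction misleads when that line still displays the target, since antibodies to the residue get counted under other antigens. Malaria parasites with a var promoter knock-down appear to retain PfEMP1 in this way, and need mild trypsin or replacement with a trafficking knockout. Our clone has no HLA-A2 gene to express, so it is already a suitable baseline.

2. **Stain both lines in parallel without a protease step.** There is no residual target to strip, and digestion could remove other antigens that belong in the count.

3. **Subtract each line's mean signal with the control sera.** This removes nonspecific binding, which may differ between lines. Call the corrected parent value P and the corrected clone value D.

4. **Keep only sera that clearly react with the parent.** Dividing by a value near zero produces unstable percentages.

5. **Report 100 × (P − D)/P as the HLA-A2 percentage.** The direct comparison is valid here. The remainder, 100 × D/P, covers all other targets together and does not identify any of them.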